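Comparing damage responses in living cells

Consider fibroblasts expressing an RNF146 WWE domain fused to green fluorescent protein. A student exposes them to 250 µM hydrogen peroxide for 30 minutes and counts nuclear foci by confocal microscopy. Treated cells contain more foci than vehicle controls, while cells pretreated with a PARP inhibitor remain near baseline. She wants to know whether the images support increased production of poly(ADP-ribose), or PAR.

Quantify the existing images, applying one threshold throughout and comparing mean foci per nucleus across independent cultures. An increase prevented by PARP inhibition supports PAR formation.

The dose would be troublesome if the WWE domains were attached to luciferase fragments. Such reporters lose luminescence above roughly 50 µM peroxide and call for gentler treatment with a nonbinding mutant alongside. Here the signal comes from a fluorescent protein, to which that ceiling does not apply. The student can retain 250 µM and interpret the foci in the normal way.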